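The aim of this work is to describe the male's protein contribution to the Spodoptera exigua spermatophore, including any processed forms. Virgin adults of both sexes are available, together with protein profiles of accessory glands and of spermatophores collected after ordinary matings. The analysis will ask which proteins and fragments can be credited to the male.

Ordinary profiles come from spermatophores assembled amid female secretions, which confounds the origins of proteins and cuts alike. Our primary samples will instead come from males separated after five minutes of mating, who then complete their spermatophores unaided. Finished specimens will be frozen at once and extracted with protease inhibitors.

We will expect some cleavage regardless, and provisionally attribute fragments absent from virgin glands to male proteases. Because that expectation rests on one protein, and female traces remain possible, natural spermatophores and virgin female tracts will serve as checks.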